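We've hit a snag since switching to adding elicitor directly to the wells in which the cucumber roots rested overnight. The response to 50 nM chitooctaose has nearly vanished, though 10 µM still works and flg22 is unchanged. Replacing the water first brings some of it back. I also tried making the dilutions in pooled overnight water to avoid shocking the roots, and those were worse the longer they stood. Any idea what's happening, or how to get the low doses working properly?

My best bet is that chitinases released by the roots, or their microbes, are cutting up the chitooctaose. Short fragments are much weaker elicitors, so 50 nM disappears while 10 µM leaves enough to work. That also fits the normal flg22 response and the decline in standing dilutions.

Make dilutions in fresh, room-temperature water just before use. Rinse the roots gently two or three times, let them settle for an hour or so, and exchange the water once more before adding elicitor. Give controls the same handling. Recovery may be incomplete because the roots retain and keep secreting enzyme, which can act within minutes. To slow that loss, pretreat for 30 minutes with 1 mM acetazolamide, a chitinase inhibitor, and include it again with the elicitor. Protection is partial in Medicago and may differ in cucumber, so compare with and without it, matching pH and DMSO (aim for 0.1%). It also inhibits carbonic anhydrases, so check that elicitor-free blanks and the flg22 response are unchanged.

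To confirm the cause, incubate 50 nM chitooctaose for an hour in fresh water, overnight water, and overnight water boiled for ten minutes and cooled. Then boil all three briefly and test on rinsed roots. Protection by the initial boiling points to an enzyme. Include overnight water spiked just before testing, too. If that fails even after boiling, suspect a stable inhibitor or released fragments desensitising the roots, for which washing and a longer rest should help. Loss in fresh water as well suggests adsorption, so try low-binding tubes.

If low doses remain weak, use a larger volume per root or move the roots to fresh wells, and repeat the dose response, since degradation will have inflated your apparent EC50.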